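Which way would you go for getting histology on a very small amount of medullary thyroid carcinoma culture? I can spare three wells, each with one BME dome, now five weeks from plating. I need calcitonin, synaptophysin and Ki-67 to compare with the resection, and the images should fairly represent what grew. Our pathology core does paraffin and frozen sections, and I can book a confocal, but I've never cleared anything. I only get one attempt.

I'd choose paraffin, since it matches the resection, uses the core's validated stains and leaves spare sections.

- Photograph the whole wells, in case anything has grown outside the domes, and save any clusters floating in the medium. Fix these and the wells with 10% neutral buffered formalin for two hours at room temperature.
- BME may loosen, so collect everything, including fixative and cells on the plastic, using BSA-coated wide-bore tips.
- Pool all three, spin at 300 g for five minutes and embed in about 50 µL of HistoGel or 2% agarose. Tint with eosin so the core can find it.
- Request serial 4 µm sections without trimming, keeping every ribbon. Stain three separated levels alongside the resection.
- Image whole sections and score Ki-67 in synaptophysin-positive clusters, aiming for 500 cells.

Rehearse the embedding and sectioning with a spare cell line first.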